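A strip of permeabilised heart muscle lies overnight at 4°C with ATP, taking up a phosphate-free version of the protein troponin. By morning, its troponin can carry more phosphate than the replacement should have left, probably because enzymes remaining in the tissue have modified the incoming protein.

The enzyme ACE2 also changes before anyone examines it. Secreted by insect cells, it loses the purification tag on its tail during culture, probably by trimming itself, and inhibitors added at harvest come too late. In each case, an interval regarded as uneventful leaves time for further chemistry.

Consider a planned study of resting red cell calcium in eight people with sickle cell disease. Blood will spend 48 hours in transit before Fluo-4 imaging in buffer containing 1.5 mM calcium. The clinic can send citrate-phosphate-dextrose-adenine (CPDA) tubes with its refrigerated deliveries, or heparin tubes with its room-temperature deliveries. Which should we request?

Here the interval is the journey, and the chemistry is the cells' own metabolism. Heparin at room temperature sounds gentle, since it leaves calcium available and pumps working. However, warm cells burn their glucose and lose ATP, probably weakening calcium export. They can arrive leaky, and their raised signal would be blamed on the disease. As with ACE2, protection must begin before the wait. In contrast to the muscle, chilling helps, and can hold this signal for about 72 hours.

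Request CPDA at 4°C. Arriving fuelled and intact appears to matter more than travelling under physiological conditions. The citrate hardly alters the fresh baseline, and the glucose offers cover if cooling fails. Fill tubes completely, prevent freezing, and enclose identically treated healthy blood. Because other laboratories report mixed results and diseased cells may deteriorate faster, test patient and control blood fresh and daily for three days. If the drift at 48 hours rivals the expected disease effect, measure on site.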